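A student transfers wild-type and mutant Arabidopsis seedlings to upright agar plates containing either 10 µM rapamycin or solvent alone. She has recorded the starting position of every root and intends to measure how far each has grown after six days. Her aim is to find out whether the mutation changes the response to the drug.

Mark the tips daily, and compare genotypes while the drug still works.

**1. Why not use total growth?**
Inhibition can vanish within two days, perhaps through precipitation. Later growth then dilutes the effect and any genotype difference.

**2. What should she calculate?**
For each genotype and day, she should divide mean new growth on rapamycin by mean new growth on solvent.

**3. Which days should she compare?**
She should use one shared interval before those ratios return towards 1, probably the first two days. Evidence for fading is limited, so her own time course must confirm it.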